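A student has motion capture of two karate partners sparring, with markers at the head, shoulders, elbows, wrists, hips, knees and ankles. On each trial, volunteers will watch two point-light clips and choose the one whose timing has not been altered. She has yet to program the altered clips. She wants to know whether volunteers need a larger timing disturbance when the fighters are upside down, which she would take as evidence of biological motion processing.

**1. Should she shift whole limbs in time, or the joints inside them?**

She should desynchronize the joints within each limb. Shifting whole limbs sounds like the better test of whole-body perception, but it gives about equal upright and inverted thresholds. Probably a fighter with intact limbs still looks human, so inversion harms both alternatives alike. With broken limbs, only the target looks human, and inversion weakens that clue.

**2. How should she build the clips?**

She omits the head and randomly picks three limbs of three joints each, for intact and scrambled figures alike. She selects a segment of duration S, about 1.5 seconds, independently of the target segment, leaving spare recording at both ends.

Scrambling strength is k = (W − S)/S, where W is the window containing all shifted segments. She draws three offsets uniformly between −kS/2 and +kS/2. Within every limb, she assigns those same three offsets to the joints in a fresh random order. Each joint appears at its recorded position for time t plus its offset.

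To discourage dot tracking, she shows half the trajectories at once, reassigning dots asynchronously after about 120 milliseconds. On inverted trials, she inverts both clips.

**3. How should she measure and check the cost?**

She runs separate staircases on k for each orientation, fits 75 percent correct thresholds, and divides each volunteer's inverted threshold by the upright one. She should expect a ratio near two.

As a control, she gives each whole limb one of the three offsets, which matches the total perturbation. That ratio should be near one, and inverted thresholds should be similar under both schemes. A difference that survives inversion suggests low-level cues or unmatched scrambling. Durations must be equal and not brief, because whole-limb judgments need over twice the viewing time. Support is limited to fighting pairs with short-lived dots, so she should pilot both schemes if she changes the display.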